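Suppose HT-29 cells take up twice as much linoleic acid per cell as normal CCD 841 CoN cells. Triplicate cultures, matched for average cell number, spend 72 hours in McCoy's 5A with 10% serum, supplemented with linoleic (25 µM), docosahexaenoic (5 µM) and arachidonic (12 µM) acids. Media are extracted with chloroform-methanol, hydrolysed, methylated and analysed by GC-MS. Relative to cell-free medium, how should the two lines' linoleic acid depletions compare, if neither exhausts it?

I start with the supply, which is 25 nmol of added linoleic acid per millilitre. Fetal bovine serum at 10% adds very roughly another 5 to 15 nmol, much of it esterified, and hydrolysis means I count that too. Could this background distort the comparison? It is also in the cell-free medium, so it changes the percentage lost but cancels from the absolute difference.

Next I wonder whether uptake is large enough to see. A few hundred thousand cells per millilitre, taking up roughly 10 to 30 nmol per million over three days, would remove several nanomoles, which GC-MS should resolve. Falling concentration could slow uptake, but the twofold difference is given, neither culture runs out, and matching average cell number handles their different growth rates.

I also consider oxidation and lipid released by the cells. Linoleic acid oxidizes more slowly than the other two supplements, and cell-free medium incubated alongside largely accounts for that loss. Human cells cannot make it from scratch, and its re-export should be small beside uptake.

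I therefore expect HT-29 to deplete about twice as much linoleic acid as CCD 841 CoN, measured as the cell-free amount minus the amount remaining in each spent medium.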